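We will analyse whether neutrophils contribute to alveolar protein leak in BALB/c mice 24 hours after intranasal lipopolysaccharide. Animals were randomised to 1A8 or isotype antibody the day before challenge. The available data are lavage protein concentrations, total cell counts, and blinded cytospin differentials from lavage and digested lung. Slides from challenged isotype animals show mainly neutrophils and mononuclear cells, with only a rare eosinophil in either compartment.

Attributing a 1A8 effect becomes difficult in eosinophil-rich inflammation, such as allergic airway disease, where eosinophils can bear Ly6G and decline together with neutrophils. Here the challenged control lungs contain hardly any eosinophils, so there is no substantial population whose loss could confuse the result. We will use the standard two-group analysis, with no eosinophil-directed arm.

Neutrophil numbers will be calculated as the total cell count multiplied by the neutrophil fraction on the cytospin. Identification by morphology is unaffected by injected antibody covering Ly6G. We will express percent depletion as 100 × (1 − treated count / isotype count), using group means.

The primary comparison will be log-transformed lavage protein between arms, tested with Welch's t-test and reported as a ratio of geometric means with its 95% confidence interval. Each mouse counts as one observation.

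Lower protein together with confirmed depletion will be read as evidence that neutrophils contribute to the leak. If protein is unchanged, we will report that neutrophils did not appear necessary at the depletion achieved.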